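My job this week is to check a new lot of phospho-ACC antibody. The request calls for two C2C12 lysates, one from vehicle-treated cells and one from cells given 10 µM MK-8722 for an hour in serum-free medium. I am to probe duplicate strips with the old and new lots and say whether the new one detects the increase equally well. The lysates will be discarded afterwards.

That combination of cells and dose makes me pause. An hour of 10 µM MK-8722 without serum lowers respiration and mitochondrial ATP production in C2C12, even though the dish shows no obvious loss of cells. It matters whenever someone wants to attribute an outcome to direct AMPK activation, because the outcome might come from the impaired mitochondria. For that kind of question I would try about 1 µM and titrate to the smallest amount giving strong ACC phosphorylation without stress.

But my conclusion will be about an antibody. The treated lysate is a positive control, and all it needs is plenty of phosphorylated ACC. The antibody sees the same phosphorylated site however AMPK came to be active. Both lots will also be tested on the same material, and nobody will use it later to argue about mechanism.

A dose series would therefore add nothing. I will treat at 10 µM as requested, load equal protein, and develop both strips together. If the new lot shows the increase as cleanly as the old, I will approve it.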